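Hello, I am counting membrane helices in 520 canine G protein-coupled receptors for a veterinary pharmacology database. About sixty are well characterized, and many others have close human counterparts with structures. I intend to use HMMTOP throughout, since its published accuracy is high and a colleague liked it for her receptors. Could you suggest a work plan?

Start with those sixty. Run HMMTOP and several different predictors exactly as you would for the database, and score them by subfamily. Related sequences repeat a tool's mistakes, so accuracy can drop by tens of points despite strong benchmarks, profile input or a textbook fold. Your colleague's success may not transfer either, because experience is mixed and rankings can flip between receptor collections. Let your own test decide.

Publish curated counts where available. Elsewhere, use an accuracy-weighted consensus constrained by the closely matching human structures, and review anything other than seven.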